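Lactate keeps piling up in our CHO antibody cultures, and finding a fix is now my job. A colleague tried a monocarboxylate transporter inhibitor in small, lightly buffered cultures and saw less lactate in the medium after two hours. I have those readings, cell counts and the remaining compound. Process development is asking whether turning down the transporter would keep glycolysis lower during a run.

I should measure how far permeability (P) really falls and set that against long-term lactate output, watching intracellular pH (pHi) all along. A two-hour dip may only be the period in which cells fill with lactate, before the steeper gradient restores efflux.

That rebound can cancel most of a partial block in pancreatic cancer lines. The literature is mixed, though. Secretion can remain low in breast cancer and osteosarcoma cells, and mouse T cells slow their glycolysis in response to lactate itself. CHO needs its own check, and neither inhibitor concentration nor cell lactate will supply it.

First, I will calibrate a ratiometric dye and look for doses that preserve pHi. Losing a tenth of a unit can remove around a fifth of flux, whether the compound or acidic medium is responsible.

Second, I will give dye-loaded cells 30 mM lactate for five minutes and then withdraw it, with compound present throughout. The exchange must be fast, or P will read low. I calculate P = β × initial dpHi/dt ÷ ([H⁺]in[lactate]in), where β is intrinsic buffering capacity from stepwise ammonium removal and internal lactate is 30 mM × 10^(pHi − loading pH). Long exposure may induce another transporter isoform, so I will remeasure afterwards.

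Third, I will replace the light buffer with a strong one, equalise density, volume and starting pH, and record lactate and medium pH from the first minutes to about 16 hours. I will compare slopes once any lag ends.

Fourth, since washing loses lactate, I will blot for lactylation as an indirect sign of build-up, validated with lactate-fed and galactose-fed cells. I will also see whether added L-lactate slows glycolysis.

Finally, I will graph flux against P, both relative to vehicle. If flux holds, the cells compensate. If both drop proportionally at stable pHi, export probably limits glycolysis. If pHi slips, I will reproduce that slip without compound by adjusting medium pH and see whether it accounts for the loss.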